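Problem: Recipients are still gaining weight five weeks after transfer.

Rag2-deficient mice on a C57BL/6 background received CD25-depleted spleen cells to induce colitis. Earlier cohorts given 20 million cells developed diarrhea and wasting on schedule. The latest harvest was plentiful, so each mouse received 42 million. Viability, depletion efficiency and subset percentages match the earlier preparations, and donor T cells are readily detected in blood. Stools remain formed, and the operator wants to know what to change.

Return to about 20 million splenocytes, adjusted so that viable cells multiplied by the CD4+CD25− fraction is near 3 million. Raising the dose can prevent disease despite identical percentages. Around 6 million conventional CD4 cells, accompanied by B cells and the CD25−Foxp3+ cells that escape depletion, can regenerate a protective regulatory population. If you need more T cells, purify CD4 cells or deplete B cells. The threshold is poorly mapped and may vary between facilities, so run both doses together and compare colon histology around day 28.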